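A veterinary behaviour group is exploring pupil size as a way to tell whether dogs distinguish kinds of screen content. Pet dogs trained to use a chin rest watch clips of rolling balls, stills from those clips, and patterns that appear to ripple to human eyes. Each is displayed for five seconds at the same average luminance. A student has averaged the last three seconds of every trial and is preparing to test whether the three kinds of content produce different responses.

**Question 1. What could the student's average miss, and what should replace it?**

It misses anything that happens and fades within two seconds. That period is often dismissed as light reflex, yet human pupils can distinguish luminance-matched categories after only 350-500 ms, including by briefly narrowing to motion illusions. A pupil that narrows and rebounds may finish at the same size as one that simply widens. The main score should be mean diameter from 0 to 5 seconds minus the prestimulus baseline, calculated identically for all content. This is the correction that matters most, and retaining the brief common response costs little.

**Question 2. How should the student look for a short-lived response?**

She should first plot pilot traces and locate where they stop overlapping. Evidence for the human timing is slim, dogs may differ, and a brighter onset may let reflex constriction dominate for longer. Any optional trimming should end at that point of separation.

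Next she should fit diameter = a + b × time over the initial divergence, with 400-650 ms as a starting guess, and compare slopes within dogs. A negative b indicates narrowing, whatever the overall mean.

Because five seconds dilutes a transient, she should also prespecify means for 0-2 and 2-5 seconds. Her report should show whole traces and state whether losing the first second changes the answer. At any plateau, she should check whether the pupil is already near its widest.

**Question 3. Would early narrowing prove that dogs see the ripple?**

No, because equal luminance leaves other image properties unequal. Each pattern needs a non-rippling partner of similar luminance, colour and shapes, ideally with matching contrast and spatial frequency. Gaze should be equally stable for both. Human observers could rate each image afterwards, allowing a comparison between those who did and did not see it move. Dogs supply no such ratings, so she should claim only a response specific to the stimulus.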